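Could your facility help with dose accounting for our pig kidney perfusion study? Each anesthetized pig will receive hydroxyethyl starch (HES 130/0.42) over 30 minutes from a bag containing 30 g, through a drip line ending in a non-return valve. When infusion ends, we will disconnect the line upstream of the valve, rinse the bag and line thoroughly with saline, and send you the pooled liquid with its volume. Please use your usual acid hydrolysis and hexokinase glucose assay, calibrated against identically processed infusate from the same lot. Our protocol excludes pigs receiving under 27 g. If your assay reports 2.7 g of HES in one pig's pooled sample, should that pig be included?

Your subtraction gives 27.3 g delivered, which is 0.3 g above the cutoff. The pig would therefore be wrongly included only if the undelivered starch really exceeded 3.0 g, about 11% more than we reported.

The starch itself carries hydroxyethyl groups, so hydrolysis yields substituted glucose that the hexokinase assay does not read like free glucose. Against glucose standards, this would substantially underestimate the residue. Your calibrator is the same lot processed identically, however, so substitution and hydrolysis losses cancel. The rinse saline contributes no glucose, its salt should matter little after neutralization and dilution, and its volume is included in the total you send.

The line could carry something besides infusate if blood flowed back into it, but the non-return valve prevents that. Even a few milliliters of blood would add only milligrams of glucose, and would make the delivered dose look smaller. Starch is very soluble, so a thorough rinse should leave nothing approaching 0.3 g on the plastic.

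Disconnecting upstream does leave the contents of the valve out of our sample, and they are counted as delivered. At a usual strength of 6%, though, 0.3 g occupies 5 ml, and even at 10% it occupies 3 ml. An ordinary valve and cannula hold only a fraction of that. Finally, assay error applies to the small residue, so a 5% error moves the dose by only about 0.14 g. That and the valve contents together should still fit within your margin.

Yes, we can do the accounting as you describe, and you should include that pig. A result of 2.7 g corresponds to about 27.3 g delivered, and I am reasonably confident that it meets your 27 g criterion.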